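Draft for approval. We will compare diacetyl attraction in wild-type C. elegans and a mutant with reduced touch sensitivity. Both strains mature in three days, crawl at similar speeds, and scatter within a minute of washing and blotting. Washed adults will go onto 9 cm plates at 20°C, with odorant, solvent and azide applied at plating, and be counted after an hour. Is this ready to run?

Comments. A sensory mutant is being judged within a window designed for normal animals. That can turn a slow start into an apparent defect, provided that one group really does start later. Washed mec-4 worms do, clumping for about 15 minutes as the odor dissipates. This probably understates their chemotaxis, so comparisons involving them need a dispersal period before odorant is added.

Your strains both scatter within a minute of the same treatment. They will meet the same fresh gradient with the same time to follow it, so run the draft as written.

1. Wash the worms, place them centrally, and blot.
2. Apply odorant, solvent and azide straight away.
3. Keep the plates at 20°C for one hour.
4. Count both spots and calculate the index identically for each strain.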